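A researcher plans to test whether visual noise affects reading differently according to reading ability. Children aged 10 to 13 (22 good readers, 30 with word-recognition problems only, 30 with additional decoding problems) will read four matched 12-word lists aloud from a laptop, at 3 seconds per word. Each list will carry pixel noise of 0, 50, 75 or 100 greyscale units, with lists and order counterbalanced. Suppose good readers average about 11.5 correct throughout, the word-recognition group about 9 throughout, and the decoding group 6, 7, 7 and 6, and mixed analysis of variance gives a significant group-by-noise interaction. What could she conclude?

The first thing that could run out is room on the scale. Good readers have only half a word left to gain, so their flat scores could conceal a benefit, or a small cost absorbed by spare reading capacity. For that ceiling to create the interaction, however, the groups with room to move would have to respond alike. They do not. The word-recognition group has three words of headroom and stays flat, while the decoding group gains one word, about eight percentage points, at intermediate noise and loses it at the highest level.

A subtler risk is that the good readers' compressed scores shrink the pooled error and flatter the test. Treating words as independent gives rough variances of 0.5 for good readers, 2.3 for the word-recognition group and 3 for the decoding group. These overstate the error if words differ in difficulty, but their proportions suggest that including good readers lowers it by about a fifth. Removing them would also halve the interaction's degrees of freedom while retaining about four fifths of its sum of squares, leaving broadly similar evidence. This would matter only for a borderline result, and analysing the two poorer-reading groups alone would check it.

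Time could also run out, since three seconds is ample for a fluent reader but may cut short laborious decoding. That limit is identical at every noise level, so it cannot produce a rise and fall by itself, although a gain could reflect faster reading as well as more accurate reading.

She could conclude that noise affects reading differently across these groups. Provided the within-group contrast confirms it, children with decoding problems read about one more word in twelve at 50–75 units, with no benefit at 100, while those with word-recognition problems alone show no evident change. Good readers show no loss on these lists, but testing whether they can benefit would need harder words.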